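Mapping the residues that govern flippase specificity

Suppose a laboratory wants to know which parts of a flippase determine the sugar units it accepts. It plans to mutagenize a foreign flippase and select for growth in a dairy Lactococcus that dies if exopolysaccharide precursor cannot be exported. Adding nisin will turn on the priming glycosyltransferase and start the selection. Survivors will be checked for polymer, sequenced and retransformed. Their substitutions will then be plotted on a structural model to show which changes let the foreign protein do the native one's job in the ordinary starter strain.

A structural map inherits the meaning of the growth test behind it. Here each plotted substitution would mean only that the protein suffices when nisin drives entry into the pathway. That can be a much weaker statement than the one intended. In serotype 2 Streptococcus pneumoniae, most Cps23BJ flippase variants that rescue when the initiating enzyme is zinc-induced fail when it is under native control. Retransformation and polymer checks guard against suppressors, but they leave these variants on the list.

The proportion lost in other hosts is unknown. Wherever a blocked pathway is lethal and selection uses induced entry, classify the alleles under native entry before interpreting their positions.

Begin with a strain whose priming enzyme retains its normal control, and add an inducible copy of the native flippase. With that copy switched on, replace the gene at the native flippase locus with each variant. Prepare matching strains carrying the native flippase and the unmutated foreign one as positive and negative controls. Spot dilution series on the medium used for the starter strain, both with and without inducer. For each variant that grows uninduced, remove the inducible copy to exclude leaky expression, and verify that the resulting strain grows and produces polymer.

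Record yield separately, and do not use it alone to exclude an allele. The natural flippase Cps29J gives pneumococcus under half its normal capsule, yet sustains impaired growth with native entry.

Finally, draw the map in two colours. Use one for alleles that pass after the inducible copy is removed, and the other for alleles that rescue only under the selection conditions. Base conclusions about which changes produce a functional replacement on the first group.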